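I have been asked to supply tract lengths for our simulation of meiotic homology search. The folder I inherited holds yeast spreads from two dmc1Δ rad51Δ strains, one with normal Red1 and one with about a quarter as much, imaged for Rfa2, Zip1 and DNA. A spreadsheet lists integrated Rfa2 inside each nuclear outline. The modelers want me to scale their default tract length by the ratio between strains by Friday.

Those outlines enclose the DAPI-poor gaps, which is where RPA forms large clumps. Lowering Red1 makes clumps more frequent, and even rad50S cells have them without resecting anything. I would probably be handing over an inflated ratio. It would look believable, too, since low Red1 really does lengthen tracts.

So the model's lengths must come from a hotspot Southern. I'll examine the downward smear of the break fragment, then quantify bands above the parental fragment as a fraction of lane signal, minus time zero. I also need break levels measured independently.

Can I rescue the images as supporting evidence? I'll need both strains stained beside matching rad50S controls, using Zip1-positive nuclei before prophase exit. The controls will set my area and DAPI cutoffs, which I'll apply blind. I'll tally clumps in at least 100 nuclei each, keep those nuclei, and sum Rfa2 on clump-free chromatin, subtracting retained area times background per pixel.

That correction is unvalidated. If rad50S stays bright, or nudging the cutoffs erases the difference, I'll leave the imaging out.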